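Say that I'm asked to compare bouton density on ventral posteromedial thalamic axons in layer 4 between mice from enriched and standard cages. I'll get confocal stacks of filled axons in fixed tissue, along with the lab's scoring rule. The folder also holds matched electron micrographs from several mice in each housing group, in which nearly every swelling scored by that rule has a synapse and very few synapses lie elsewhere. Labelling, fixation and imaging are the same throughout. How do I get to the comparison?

The matched electron micrographs are what matter here. They cover this pathway and layer, both housing conditions, and the very rule I'll be scoring with.

Counting swellings misleads when many of them are hollow or hold only mitochondria, or when a good share of synapses sit along the shaft. Different labs get different results on this, which is why it has to be checked in one's own material. For these axons, that work is already in the folder. Nearly all scored swellings are synaptic, so the synaptic fraction p is close to 1. Hardly any synapses fall outside them, so the detected fraction s is close to 1 as well. With N swellings along length L, the expression p × N / (s × L) comes down to about N / L in both groups.

That leaves me with the ordinary analysis.

1. I'll have the files coded so that I can't tell which cage each mouse came from.
2. I'll choose layer 4 segments by the same sampling scheme in every animal, without favouring the most heavily beaded fibres.
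3. I'll trace each segment in three dimensions and record its path length.
4. I'll mark swellings using the lab's rule exactly as written, since that is the rule the micrographs support.
5. For each mouse, I'll divide the total number of swellings by the total traced length and express the result per 100 µm.
6. I'll decode the files and compare the groups with the mouse as the unit of replication, giving the difference and its confidence interval.
7. In the methods, I'll describe the scoring rule and point to the existing micrographs as the basis for calling these swellings boutons.

There is no call for a correction factor or any more microscopy. I'll start tracing and report the counts per length as bouton density.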